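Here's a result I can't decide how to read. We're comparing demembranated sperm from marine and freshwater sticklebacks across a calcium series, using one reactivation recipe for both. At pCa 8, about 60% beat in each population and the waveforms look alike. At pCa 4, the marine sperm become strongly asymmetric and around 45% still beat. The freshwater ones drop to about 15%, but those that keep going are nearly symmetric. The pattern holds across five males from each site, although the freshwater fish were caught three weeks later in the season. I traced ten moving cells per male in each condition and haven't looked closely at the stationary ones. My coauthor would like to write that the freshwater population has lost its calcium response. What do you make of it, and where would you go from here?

I wouldn't write that. Falling from 60% to 15% motile suggests a strong calcium response. My bet is that responsive freshwater cells arrest, leaving you tracing an unrepresentative minority, possibly incompletely demembranated.

Look at the stationary cells in your existing videos first, since hooked or cane shapes would support calcium arrest. Then add buffered EGTA to stopped cells. Restarting indicates reversible arrest, while failure suggests damage. Check extraction with propidium iodide and confirm both solutions have the same pH.

Next, compare pCa 7, 6, 5 and 4, scoring every cell. Higher ATP reactivates fewer zebrafish sperm, especially in calcium, and might do so here. At pCa 4, titrate down to 20 to 50 µM ATP, with 50 µM ADP for more consistent frequencies. This may keep them beating and reveal asymmetry. Use one level that suits both populations throughout.

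For now, report that high calcium reduced motility more in the freshwater samples with this recipe. Attributing that to population needs fish matched for breeding stage.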